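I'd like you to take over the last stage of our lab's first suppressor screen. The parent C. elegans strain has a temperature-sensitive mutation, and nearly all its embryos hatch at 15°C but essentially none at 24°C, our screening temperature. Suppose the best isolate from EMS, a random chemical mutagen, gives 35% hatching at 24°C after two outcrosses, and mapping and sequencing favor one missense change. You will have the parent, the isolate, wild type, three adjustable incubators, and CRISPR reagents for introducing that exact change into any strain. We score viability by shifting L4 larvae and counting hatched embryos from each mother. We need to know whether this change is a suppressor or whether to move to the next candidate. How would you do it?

The direct test is to put the change into the clean parent and see whether embryos hatch. Putting it into wild type would not test suppression. What needs thought is whether either outcome at 24°C would settle the matter.

A positive result could come from an editing accident, but agreement between independently made lines would make that very unlikely. Maternal contribution could delay rescue, but using established homozygous lines removes that concern.

A negative result troubles me more. The screening temperature was useful because the parent gives essentially no survivors there, but zero does not tell me how far below the survival threshold it lies. Even the best isolate reaches only 35%. After two outcrosses it probably retains many EMS mutations, and selecting for hatching would have kept any that help. If the candidate supplies much of the rescue and another variant supplies the rest, the edit alone could give no hatching at 24°C. I would then discard a real suppressor. I do not know that this is so, but that temperature cannot distinguish it from an irrelevant change.

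At 15°C nearly everything hatches, so there is no room for improvement. Between the two there should be a range where the parent partly survives and modest rescue becomes visible. The adjustable incubators let me find it while the edits are being made.

I will first locate a temperature giving roughly 20 to 50% parental hatching, and make two independent edited lines, confirming both the edit and the original mutation. Then I will run that temperature, one about a degree warmer, and 24°C. Each incubator will hold parent, edited lines, isolate and wild type together. I will shift matched L4s and score hatched over total embryos for about ten mothers per strain in three runs, treating mothers as the replicates.

If both edited lines reproducibly beat the parent, I will confidently call the change a suppressor, though only a partial explanation if they fall short of the isolate. I will move on if they match the parent even where it partly hatches.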